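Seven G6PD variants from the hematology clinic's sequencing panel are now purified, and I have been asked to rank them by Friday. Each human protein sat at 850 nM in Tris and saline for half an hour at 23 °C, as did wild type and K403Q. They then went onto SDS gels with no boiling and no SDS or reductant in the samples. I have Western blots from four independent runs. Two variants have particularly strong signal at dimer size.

The natural first move is to sort by dimer-to-monomer ratio and call those two the healthiest, since monomers cannot catalyze anything. But active enzyme is only about one-third dimer on this gel. A dimer that hangs on and lags behind suggests impaired structural NADP+ binding, even if the mutation lies far from that site. Those two might be my worst.

I need to know which dimer band is strong. Each lane gets four boxes, covering the upper, middle and lower bands near 116 kDa and the monomer. I will divide each background-corrected value by the four-box total, then run one-way ANOVA with Dunnett's comparisons to wild type.

Raised upper band with depleted monomer means a suspected defect. I will pencil in larger excesses as more severe, though that gradation is weakly supported. Variants matching wild type share a rank pending specific activity and thermostability.

Since results elsewhere are inconsistent, I will check that K403Q lags here and stops lagging when fully denatured. Suspects then go for activity assays and size exclusion.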